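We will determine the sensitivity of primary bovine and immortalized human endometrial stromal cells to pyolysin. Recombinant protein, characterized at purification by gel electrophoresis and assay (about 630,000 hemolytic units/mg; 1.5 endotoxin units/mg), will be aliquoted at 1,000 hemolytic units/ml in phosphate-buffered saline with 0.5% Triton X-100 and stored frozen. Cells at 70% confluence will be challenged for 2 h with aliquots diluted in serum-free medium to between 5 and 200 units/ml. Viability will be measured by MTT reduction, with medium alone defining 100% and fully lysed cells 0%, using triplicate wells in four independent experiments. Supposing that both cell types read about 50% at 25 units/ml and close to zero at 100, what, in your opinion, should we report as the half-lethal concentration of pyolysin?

Your dilutions carry along everything else in the aliquot, so I would first check what the cells receive. At 25 units/ml, you have about 40 ng/ml protein and 0.00006 endotoxin units/ml. That is orders of magnitude too little endotoxin to kill stromal cells in two hours.

The Triton is much more serious. Reaching 25 units/ml is only a 40-fold dilution, leaving 0.0125%, or about 0.2 mM. That is close to its critical micelle concentration, where it begins to permeabilize and kill cells, particularly without serum to bind it. At 100 units/ml you have 0.05%, enough to lyse essentially everything. Detergent alone could therefore produce your whole curve, including the agreement between two different cell types, and a medium-only control would not reveal it.

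I would not report a half-lethal concentration from these data. The apparent 25 units/ml describes the mixture and probably reflects mainly Triton, with pyolysin's contribution unknown. Make fresh aliquots without detergent, recheck their hemolytic activity after thawing, and repeat the titration with matched vehicle controls. Running the present buffer alone at the same dilutions will show how much killing it explains, but subtracting that curve would not reliably recover pyolysin's potency.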